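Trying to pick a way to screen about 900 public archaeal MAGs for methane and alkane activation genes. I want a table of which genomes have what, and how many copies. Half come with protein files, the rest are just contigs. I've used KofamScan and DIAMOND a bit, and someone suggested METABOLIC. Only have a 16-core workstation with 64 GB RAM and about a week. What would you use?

I'd use KofamScan with only the relevant profiles, which should finish within a day or two. METABOLIC is much slower, and only worthwhile for whole metabolic reconstructions.

1. Run Prodigal on all 900 so the gene calls are consistent, putting genome IDs in the protein headers.
2. Search for mcrA, mcrB and mcrG (K00399, K00401 and K00402), keeping hits below threshold down to an E-value of 1e-5, since alkane-activating Acr is divergent. Add a DIAMOND search for AssA/BssA to cover fumarate addition.
3. Classify hits against references with MAFFT and IQ-TREE, because scores won't reliably separate Mcr from Acr, or AssA from pyruvate formate-lyase relatives.
4. Tabulate copies per genome, counting split genes once. Include CheckM2 completeness and contamination to flag doubtful zeros and duplicates. In ANME-1, a lone mcrA of about 1.4 kb between XerC/XerD-type integrases may be a second copy. Record two probable copies, one truncated, if tBLASTn also finds an uncalled mcrA fragment at a contig end beside mcrBG.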